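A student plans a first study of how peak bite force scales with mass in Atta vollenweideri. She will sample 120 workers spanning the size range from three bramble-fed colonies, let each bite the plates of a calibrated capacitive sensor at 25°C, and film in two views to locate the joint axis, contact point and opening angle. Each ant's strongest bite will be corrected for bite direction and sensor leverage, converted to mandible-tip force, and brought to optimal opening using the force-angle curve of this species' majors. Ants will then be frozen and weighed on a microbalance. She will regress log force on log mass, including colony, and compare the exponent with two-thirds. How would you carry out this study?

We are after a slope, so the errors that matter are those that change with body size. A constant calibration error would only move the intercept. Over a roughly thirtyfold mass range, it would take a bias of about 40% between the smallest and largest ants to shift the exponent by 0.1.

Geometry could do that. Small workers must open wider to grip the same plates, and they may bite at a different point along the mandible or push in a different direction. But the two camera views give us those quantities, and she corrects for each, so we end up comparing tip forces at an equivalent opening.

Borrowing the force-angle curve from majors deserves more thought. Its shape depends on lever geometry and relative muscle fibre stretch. Do we have grounds to think those stay constant across sizes? Majors are not simply enlarged small workers, and different lever proportions or fibre lengths could move the angle at which force peaks. What needs correcting is each ant's distance from her own optimum, so the openings are equivalent only if that optimum is shared. A small ant biting wide might be close to her peak, and we would credit her with force she never lost. An optimum shifted the other way would leave her undercorrected. Either error changes steadily with mass, so more ants would not remove it, and we cannot even be sure that the correction moves the slope in the right direction.

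To find out, we need angle to vary independently of size. I would split the 120 workers into about six size classes and have each ant bite at roughly five plate spacings, shuffled and with rests, covering both sides of the peak. After the planned direction and leverage corrections, I would fit the optimum separately for each class and bring forces to their peak with those size-specific curves. Those are the values to regress on mass, with colony included, and test against two-thirds.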